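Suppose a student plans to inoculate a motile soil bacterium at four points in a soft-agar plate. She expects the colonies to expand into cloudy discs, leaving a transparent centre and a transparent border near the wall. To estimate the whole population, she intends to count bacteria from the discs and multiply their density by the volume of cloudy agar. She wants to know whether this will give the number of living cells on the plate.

Agar can hold millions of viable bacteria per millilitre and still look transparent.

Question 1. What could her calculation miss?

It assigns zero to everything outside the discs. On four-colony plates of Bradyrhizobium diazoefficiens USDA 110 in 0.35% peptone, yeast extract and arabinose agar, at around ten days, clear agar holds about 10⁷ CFU/ml at 4 mm beyond the outer edge and about 10⁸ CFU/ml in the centre. She should anticipate hidden cells with her organism too, and measure their density herself.

Question 2. How should she measure it?

She should sample about 16, 8, 4 and 2 mm from the edge, in that order, and then every gap and the discs, always with a fresh tip. An uninoculated plate serves as the blank, and agar spiked with a known number of cells measures recovery.

Drop plating is a sensible first attempt. She adds 100 µl of agar to 900 µl of sterile water, vortexes for 30 seconds, shakes for 10 minutes and vortexes for 30 seconds more. She plates triplicate 20 µl drops of tenfold dilutions, starting with 10⁻² to 10⁻⁶ overall and continuing to 10⁻⁸ for cloudy agar. Once colonies are countable, CFU/ml is the mean per drop divided by (0.02 ml × total dilution), including the first tenfold step. Twenty colonies per drop at 10⁻⁴ would mean 10⁷ CFU/ml.

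Question 3. What should she do with the counts?

Where they match the blank and recovery is good, she can treat the agar as empty to her detection limit. If recovery is poor, she should improve it and repeat. Where counts clearly exceed the blank, she should look for fluorescently tagged cells in place to distinguish residents from carryover. For each clear zone with residents, she should multiply density by volume and add that number to the total for the discs.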